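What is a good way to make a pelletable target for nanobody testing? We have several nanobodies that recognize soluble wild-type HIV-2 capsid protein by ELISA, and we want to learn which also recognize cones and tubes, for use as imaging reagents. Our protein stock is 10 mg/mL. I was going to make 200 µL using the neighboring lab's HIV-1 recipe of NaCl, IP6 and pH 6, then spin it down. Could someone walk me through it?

A pelleting assay reports lattice binding only if a lattice has formed, and for HIV-2 capsid protein that depends on the anion. Expect your neighbors' recipe to leave it soluble. NaCl seems to inhibit assembly, and even 3 M with IP6 does not drive it, while 1 M glutamate clouds the solution in minutes. Either potassium or sodium glutamate will do, but don't count on acetate.

Their pH is also unsuitable, because it would give you mainly little spheres. Use pH 7.0 for the shapes you want.

1. Adjust your stocks to pH 7.0. Pipette 80 µL of 2.5 M potassium glutamate, 10 µL of 1 M potassium HEPES, 4 µL of 50 mM IP6 and 2 µL of water into a tube.
2. Finish with 104 µL of protein, giving 200 µM. It goes in last because particles can form immediately.
3. Hold at 37 °C for an hour, watching absorbance at 350 nm against buffer alone. Allow slow reactions several hours.
4. Before spinning, leave 3.5 µL on a grid for 90 seconds, and use 2% uranyl acetate for both washing and staining. Score 50 or more particles from several areas, making sure you have ordered structures, since aggregates pellet too. If cones are scarce, use a more concentrated stock to approach 500 µM.
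5. Incubate aliquots with each nanobody, maintaining glutamate and IP6 concentrations. Include nanobody-only tubes.
6. Sediment at 16,000 × g for ten minutes at room temperature, rinse with complete assembly buffer, and analyze total, supernatant and pellet by gel.

Nobody knows why the anion matters, isolates may differ, and labs do not all agree. Put one aliquot in NaCl at the same pH to see whether your protein follows this pattern.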